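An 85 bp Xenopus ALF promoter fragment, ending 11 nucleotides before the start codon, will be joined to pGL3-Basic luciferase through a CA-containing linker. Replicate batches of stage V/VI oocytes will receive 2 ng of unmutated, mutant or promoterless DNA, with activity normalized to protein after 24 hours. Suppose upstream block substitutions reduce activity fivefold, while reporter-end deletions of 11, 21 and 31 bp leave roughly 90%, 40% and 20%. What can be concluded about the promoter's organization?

Let's sketch the fragment and walk inward from the reporter. Removing 11 bp leaves 85 minus 11, or 74 bp, with nearly full activity. The next ten bases cost more than half of what remains, and the next ten halve it again. Separately, upstream substitutions cost fivefold without changing any spacing.

We might worry that the linker's CA creates an artificial start site, so that our deletions damage something the cloning made. For that to explain the pattern, the junction would have to supply most of the transcription. But CA occurs roughly once every sixteen bases by chance, and alone it is a weak initiation signal. More tellingly, the 11 bp deletion already replaces the sequence beside the linker and shifts it by about a helical turn, yet leaves 90%. A dominant start dependent on that particular junction should suffer then. Instead, the losses come as we cut deeper into native sequence, with the linker common to all constructs. Some initiation there is possible, but it is an unlikely explanation.

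We should also remember that these deletions can remove native start sites or change the transcript's leader. That could contribute to a twofold to fivefold loss, so it limits what we call the affected sequence, although the region would still matter for expression.

Provided the activities sit clearly above the promoterless control, we can conclude that this compact promoter depends on both upstream sequences and a region nearer the reporter. The terminal 11 bp are largely dispensable, while sequence roughly 12 to 31 bp from that end, or about 23 to 42 nucleotides before the native start codon, is needed for full activity in oocytes. The graded loss fits either one extended element or several contributing sites. Calling it an initiator or a downstream core element would take start-site mapping and substitutions that preserve length.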